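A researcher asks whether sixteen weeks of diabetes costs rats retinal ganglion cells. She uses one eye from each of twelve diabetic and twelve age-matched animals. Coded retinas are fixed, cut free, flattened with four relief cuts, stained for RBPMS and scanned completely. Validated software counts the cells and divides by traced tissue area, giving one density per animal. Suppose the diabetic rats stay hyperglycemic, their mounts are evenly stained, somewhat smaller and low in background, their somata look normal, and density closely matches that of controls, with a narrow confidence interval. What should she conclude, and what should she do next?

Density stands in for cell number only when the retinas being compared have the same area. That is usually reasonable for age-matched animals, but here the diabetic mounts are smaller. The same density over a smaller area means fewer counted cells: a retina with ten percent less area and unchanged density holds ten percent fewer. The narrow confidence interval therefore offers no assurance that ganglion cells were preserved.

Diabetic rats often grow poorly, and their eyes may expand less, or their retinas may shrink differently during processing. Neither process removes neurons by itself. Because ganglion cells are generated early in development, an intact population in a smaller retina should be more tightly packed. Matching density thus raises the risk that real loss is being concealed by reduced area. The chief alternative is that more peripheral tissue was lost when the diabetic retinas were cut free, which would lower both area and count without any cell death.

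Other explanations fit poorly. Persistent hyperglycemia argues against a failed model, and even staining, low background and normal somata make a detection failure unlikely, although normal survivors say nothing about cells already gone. That leaves the possibility of missing tissue, so it is worth asking what a lost rim would do to each number she could report. It would lower the total without any cell death. It would also raise mean density, because the periphery holds far fewer ganglion cells per square millimeter than the center. For illustration, removing a tenth of the area at a third of the mean density raises the average by about seven percent, enough to conceal a modest deficit. Neither whole-mount figure is safe unless the mounts cover the same anatomy.

Her conclusion for now should be that loss has not been excluded. She should align the coded scans at the optic disc, keep only the region preserved in all twenty-four retinas, and compare density there, with one value per rat. A look at the margins will help distinguish torn edges from shrinkage or smaller eyes. If a diabetic deficit emerges in the common region, unequal coverage was probably masking it.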